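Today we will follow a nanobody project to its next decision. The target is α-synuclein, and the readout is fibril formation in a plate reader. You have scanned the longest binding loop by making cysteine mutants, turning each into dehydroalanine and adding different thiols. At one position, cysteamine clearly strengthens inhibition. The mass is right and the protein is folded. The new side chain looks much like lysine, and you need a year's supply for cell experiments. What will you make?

The quick answer, a lysine mutant, wrongly treats charge and size as the only things you changed. Think about the backbone. Making dehydroalanine destroys a stereocenter, and the thiol addition recreates it with either handedness. Ribosomes give you L alone. Perhaps your inhibitor is the D epimer, or perhaps the chemistry nudged the loop into another shape. We do not know, and neither a correct mass nor an unchanged CD spectrum would tell us. So plan for lysine to lose the benefit, and possibly the original activity too.

Your first and most important job is to put four proteins on one plate across the same dilutions. These are the parent, the adduct, the lysine mutant and that mutant exposed to the identical chemistry. The last asks whether the handling itself improves inhibition.

Second, move the adduct to neighboring sites to look for a general charge effect. Verify that the reagents leave the parent's mass alone, so you know its disulfides are not being modified.

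Third, compare mechanisms. Unseeded curves give you k₊kₙ and k₊k₂, the elongation constant multiplied by the primary and secondary nucleation constants. Adding roughly 30% preformed seeds isolates elongation. Lysine qualifies only if it inhibits the same steps at the same doses.

Fourth, keep making the chemical product in the meantime. On a small scale, reduce and desalt the cysteine precursor, bring it to 75–100 μM, and give it 500 equivalents of 2,5-dibromohexanediamide at pH 8 and 37°C for five hours. An accessible site then takes about an hour with 500–1,000 equivalents of thiol. Follow conversion by LC-MS, but retest activity after scaling, since mass hides the epimer ratio.

Fifth, optimize with similar thiols, such as cysteamine's dimethylated analogue.

If you are curious about the cause, one proposed control is to treat the precursor with 2-bromoethylamine, which builds the same side chain without disturbing the L center. Remember that this warning rests on narrow evidence. Some mimics do behave like natural residues, and your four-protein plate will show whether yours does.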